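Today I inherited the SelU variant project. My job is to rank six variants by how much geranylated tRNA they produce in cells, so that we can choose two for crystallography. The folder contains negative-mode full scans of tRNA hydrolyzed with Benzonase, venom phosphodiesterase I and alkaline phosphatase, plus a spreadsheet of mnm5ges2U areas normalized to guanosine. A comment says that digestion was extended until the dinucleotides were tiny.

I can't rank from that spreadsheet yet. Breaking down the dinucleotide apparently diverts some mnm5ges2U into an unknown +154 Da product, so tiny dinucleotides don't prove recovery. I'll pull m/z 592.2 ±0.2 across each whole run, together with 438.206 (free) and 744.232 (dinucleotide). Real hits need matching isotopes and base fragments, and must be missing from an enzyme-only control. Then I'll rank on summed area/response factor, calling it semiquantitative if I assume equal responses. This rests on one laboratory's observations, so I'll test whether totals and ranks survive a change in enzyme dose.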